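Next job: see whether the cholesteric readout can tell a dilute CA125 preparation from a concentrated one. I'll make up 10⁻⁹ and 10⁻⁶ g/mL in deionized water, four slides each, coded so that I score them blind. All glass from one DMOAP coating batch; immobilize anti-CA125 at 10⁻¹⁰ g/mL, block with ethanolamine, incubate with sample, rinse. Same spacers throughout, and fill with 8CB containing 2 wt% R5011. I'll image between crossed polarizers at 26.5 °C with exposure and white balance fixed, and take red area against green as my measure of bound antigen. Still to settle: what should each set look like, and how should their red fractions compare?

The capture antibody is itself a protein, so it could mask the DMOAP and turn areas red without any CA125. To spoil the comparison, it would have to use up most of the colour range on its own. At 10⁻¹⁰ g/mL, a drop of roughly 10 µL holds about a picogram, whereas an antibody monolayer takes a few hundred nanograms per square centimetre. That coverage is far too sparse to swamp the readout, and whatever background it adds is shared by all eight slides. The coating can stay as planned.

At 10⁻⁹ g/mL, little antigen will be captured, so the DMOAP should keep its vertical anchoring over most of the surface. I expect mainly green fields with a few red patches. At 10⁻⁶ g/mL, more antibody sites will hold this bulky mucin, weakening the anchoring and letting more of the cholesteric reorient, so red domains should spread at the expense of green.

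Once decoded, the four concentrated slides should have a higher mean red fraction than the four dilute ones, though by much less than a thousandfold.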